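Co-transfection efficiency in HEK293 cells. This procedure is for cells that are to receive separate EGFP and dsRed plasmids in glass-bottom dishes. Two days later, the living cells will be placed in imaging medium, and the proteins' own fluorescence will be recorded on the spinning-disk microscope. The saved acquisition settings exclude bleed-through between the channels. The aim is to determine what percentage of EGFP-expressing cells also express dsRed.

Count overlap directly as co-expression. False double labeling is a concern in fixed, immunostained cultures, where one goat anti-EGFP and rabbit anti-RFP combination makes EGFP-only cells appear red too. These dishes receive no antibodies, so that artifact cannot arise and an antibody control would add nothing.

1. Load the saved acquisition settings and keep them for every dish, because these are the conditions under which the channels are separated.

2. Choose fields without viewing the red channel, so that striking double-positive cells do not influence the sampling.

3. Capture both channels at each position before moving on, since living cells shift over time.

4. Outline the green cells and apply one red threshold, set above the background of untransfected cells, throughout. A fixed threshold makes dishes comparable.

5. Divide the number of green cells above that threshold by the total number of green cells, and multiply by 100. The red signal comes from dsRed itself, so report this figure as the percentage of EGFP cells that co-express it.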